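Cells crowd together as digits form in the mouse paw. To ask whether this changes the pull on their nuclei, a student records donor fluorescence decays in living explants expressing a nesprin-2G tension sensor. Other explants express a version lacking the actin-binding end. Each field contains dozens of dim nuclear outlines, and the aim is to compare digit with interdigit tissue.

An excited donor decays at its intrinsic rate k plus a transfer rate kT, so τ = 1/(k + kT). Donor-only has kT = 0 and should read longest, defining zero FRET. Tension lowers kT, so removing an anchor usually shortens τ.

But kT also depends on conformation. Write τsensor = τ0 + f(force) and τcontrol = τ0 + d, where d is any side effect of truncation. Subtraction yields f − d, which can be negative under real tension. Nuclear envelope sensors in mouse embryos can show this inversion, although evidence is sparse and the mechanism unknown.

Comparing the same sensor between digit and interdigit avoids d, so do that, embryo by embryo. Compare construct means, require matching localisation and a regionally constant control, and demonstrate f by shortening τsensor with Rho-kinase inhibition against vehicle.

Tissue adds fast light, probably autofluorescence, giving A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response. Dim nuclei cannot determine both lifetimes. Therefore fix τauto and the response from a whole-field Poisson fit, exclude the background-dominated tail, and fit A, B and τsignal per nucleus. Only τsignal estimates τ.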